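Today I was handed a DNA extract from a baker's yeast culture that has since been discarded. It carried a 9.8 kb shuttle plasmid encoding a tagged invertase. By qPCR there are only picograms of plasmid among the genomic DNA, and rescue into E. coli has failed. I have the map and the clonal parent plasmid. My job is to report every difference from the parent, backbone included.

I need PCR at this concentration. My first thought is an outward pair set back to back, but then about 50 bases of my result would simply be the oligos I ordered. I couldn't claim to have checked those.

Primers facing inward feel wrong, because I'd expect the short product to consume the reaction. With PrimeSTAR GXL it doesn't. The full circle amplifies too, almost as efficiently as with an outward pair. That product leaves the forward primer, passes the reverse site, goes all the way round, passes the forward site and stops at the reverse primer. I therefore get an internal copy of both sites. I'll stick to GXL, since I can't assume other enzymes behave this way.

I'll pick two non-overlapping sites that occur once in the plasmid and nowhere in the yeast genome, with 5′ ends about 130 bp apart.

Each 10 µL will get GXL buffer, 0.25 U enzyme, 200 µM dNTPs, 0.25 µM per primer and up to a few nanograms of extract. I'll run the diluted parent too, plus an outward pair as a control. My program is 98°C for 30 seconds, followed by 30 cycles at 98°C (10 seconds), 60°C (15 seconds) and 68°C (2 minutes).

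On 0.7% agarose I expect 130 bp and about 9.9 kb, and I'll purify the latter. If it's weak, I'll vary the template amount and lengthen the extension.

After sequencing, I'll assemble de novo, strip the terminal primers and join the duplicated ends. For each primer site I'll accept only reads that carry on past that primer's 5′ end. Then I'll remap everything and examine sharp coverage steps outside the overlap for deletions. If the parent's errors are under 0.3%, I can call minor variants at 0.5% from bases above Q30.

Seeing mutations under the primers rests on geometry alone, and the short product might leak oligo sequence inward. I'll check any mixed base there with a separate amplicon spanning the region.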